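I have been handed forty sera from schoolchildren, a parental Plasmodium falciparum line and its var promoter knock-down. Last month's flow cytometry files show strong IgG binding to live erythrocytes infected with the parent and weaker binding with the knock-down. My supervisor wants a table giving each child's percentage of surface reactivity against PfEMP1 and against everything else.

I can't label the knock-down signal "everything else", because roughly half of it may be binding to leftover PfEMP1. Lacking an SBP1 knockout, I'll give intact knock-down cells 10 µg/mL trypsin for 15 minutes at 37 °C, add inhibitor, wash, and stain them beside mock-treated parent. That dose generally cuts PfEMP1 while reportedly sparing RIFINs, which 1 mg/mL would cleave. With background-corrected signals P for parent and T for digested knock-down, my columns are (P − T)/P and T/P. The evidence is thin, so I'll check for a plateau across 0, 5 and 10 µg/mL.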